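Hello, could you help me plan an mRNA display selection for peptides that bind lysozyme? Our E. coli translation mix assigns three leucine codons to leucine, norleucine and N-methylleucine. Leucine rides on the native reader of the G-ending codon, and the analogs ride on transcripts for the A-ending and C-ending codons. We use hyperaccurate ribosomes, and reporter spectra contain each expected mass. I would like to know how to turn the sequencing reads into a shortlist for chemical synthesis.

Your shortlist depends on each codon predicting its residue, which the presence of an expected mass does not establish. Your native tRNA can outcompete the A-ending transcript through a C:A anticodon-to-codon mismatch. Hyperaccurate ribosomes permit that pair even though they refuse G:A. You could therefore synthesize norleucine peptides when the real binders contained leucine.

1. Above all, replace the native reader with a transcript so that the rivals are comparable. Keep your ribosomes.
2. Load the three transcripts with distinct leucine isotopologues. Establish equal abundance by mass spectrometry after derivatization and nuclease P1 digestion.
3. Translate single-codon reporters without free leucine or its synthetase (about 5 µM per tRNA, 37 °C, 30 minutes). Express each isotope-corrected peak as a fraction of all three, and assign codons accordingly.
4. Test a combined template with the real analogs, which can shift the balance. Begin at 10–15 µM per tRNA and move losers toward 30 µM. Size the library for possibly a quarter of normal yield.
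5. Run the selection, rank reads by enrichment, and confirm each leading hit's translated mass before ordering it.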